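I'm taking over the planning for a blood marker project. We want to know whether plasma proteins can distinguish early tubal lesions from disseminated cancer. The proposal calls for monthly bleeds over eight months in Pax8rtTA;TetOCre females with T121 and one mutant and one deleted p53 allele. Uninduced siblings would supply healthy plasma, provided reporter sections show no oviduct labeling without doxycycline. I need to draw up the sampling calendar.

Before I set dates, the thymus has to join those reporter sections, from induced and never-induced animals alike. This driver recombines thymic epithelium with no doxycycline, even when the oviduct is blank. I therefore can't call uninduced siblings healthy on oviduct evidence. I have to look wherever T121 could cause disease, as well as where I expect Pax8.

Eight months is also out of reach. These T121 mice develop thymic overgrowth, struggle to breathe, and nearly all die within two months or so, before widespread metastasis can be studied. The leak is the likeliest explanation, with a possible contribution from dosing.

First I'll cut thymus and oviduct from both reporter groups, co-stain the epithelium, and take background from Cre-negative reporter littermates. That shows where recombination happened. It won't tell me which transgene is at fault, so it gives me no grounds for swapping just one.

If induced oviduct is blank, I'll troubleshoot and rerun. If it alone is labeled, I'll continue but still examine the first mutants' thymi, since T121 may recombine at a different rate from the reporter. If thymic epithelium is labeled, I'll pilot the real genotype with and without doxycycline, following breathing and weighing thymi at the planned or humane endpoint. Cre-negative littermates will provide the comparison and my healthy plasma.

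For early disease, there is a schedule that works. I'll start females at six weeks on 2 mg/ml doxycycline in their water, stop after two weeks, and collect a month later, watching their breathing all along. That catches tubal lesions and spread to the ovary. I'll record thymus weight beside each terminal plasma sample.

For late disease, oviduct organoids of this genotype, recombined in culture, can seed the peritoneum from the ovarian fat pad of nude mice. Those hosts lack normal T cell immunity, so I'll draw up a second calendar for them, with their own sham-operated controls.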